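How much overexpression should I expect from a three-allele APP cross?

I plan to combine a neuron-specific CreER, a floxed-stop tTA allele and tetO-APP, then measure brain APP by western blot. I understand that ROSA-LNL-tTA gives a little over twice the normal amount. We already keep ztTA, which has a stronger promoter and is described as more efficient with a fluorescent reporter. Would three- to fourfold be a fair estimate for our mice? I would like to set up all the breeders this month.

Expression in these crosses depends on several steps in series, and failure at any one can abolish it. You therefore cannot scale one converter's output to predict another's. With neuronal CreER and tetO-APP, ztTA can give no detectable transgene despite its reporter performance. Your working estimate should be about onefold, meaning endogenous APP alone.

I would obtain ROSA-LNL-tTA, for which two- to threefold is reasonable, and postpone the large breeding until you have done the following.

1. Produce about four mice each of nontransgenic, responder only, converter plus responder, untreated triple heterozygotes and triple heterozygotes that will receive tamoxifen. You can run your ztTA alongside.
2. Induce at around eight weeks. The estimate assumes 180 mg/kg tamoxifen intraperitoneally on five consecutive days. Check tolerability first, because this regimen can kill some young mice and a much larger share of old ones.
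3. Collect brains two weeks later. Blot with human-specific 6E10, including a known positive lysate so that an empty lane is interpretable.
4. Quantify total APP with Y188. Divide each sample's APP/GAPDH ratio by the mean nontransgenic ratio. Use standards from 0.5 to 4 times endogenous, so that a failed cross also falls within range.
5. Assess leak from APP in the untreated triples, since a Cre reporter may leak differently.
6. If human APP is missing, test stop-cassette excision and tTA transcripts, or change converters.

Even success may be too modest for your purpose. Two- to threefold can suit seeding or circuit work, whereas plaques within a year usually take five- to tenfold, depending on the mutations.

The ztTA problem is unexplained and rests on one laboratory, responder and dosing regimen. A colony-specific defect remains possible, so your stock might work, but see the human band before committing cages to it.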